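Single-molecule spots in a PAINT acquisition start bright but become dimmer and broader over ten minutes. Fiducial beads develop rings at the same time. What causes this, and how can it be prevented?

This is almost certainly focus drift. Defocus spreads each molecule's light over more pixels and produces rings around beads, whereas bleaching would not broaden them. To confirm it, refocus at the end of a run, and both should sharpen again.

The best prevention is a hardware focus lock, so check that it is engaged and holding throughout. The usual underlying cause is thermal or mechanical settling. Warm up the microscope for at least an hour, bring the sample and buffer to room temperature, clamp the chamber securely and wait ten to fifteen minutes after mounting. Shield the stage from draughts and cover the chamber to limit evaporation. If refocusing doesn't restore the spots, or the lock keeps dropping out, look for a bubble or too little immersion oil, then clean and re-oil.

Without a focus lock, use software autofocus on a bead, or record blocks of two to three minutes and refocus between them, aiming to stay within about 100 nm. The beads will let you align the blocks afterwards.

For the data you already have, plot spot width against frame number and keep the portion before it rises. Drift correction can restore positions, but it cannot recover the precision lost to defocus.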